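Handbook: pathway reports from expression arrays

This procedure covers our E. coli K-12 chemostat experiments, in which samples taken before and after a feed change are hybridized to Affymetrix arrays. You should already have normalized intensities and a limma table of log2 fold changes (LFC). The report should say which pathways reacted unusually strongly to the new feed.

1. Collect hundreds of E. coli arrays from varied conditions, because raw LFC favors habitually variable genes over constrained ones.
2. LOESS-fit each gene's log-intensity standard deviation against its mean to remove brightness effects. Residual plus average fit estimates plasticity.
3. Confirm that |LFC| rises with plasticity, since this procedure is borrowed from RNA-seq. Otherwise, skip adjustment.
4. For significant genes in each direction, LOESS-fit log10|LFC| against log10(plasticity) to predict ordinary movement.
5. Run enrichment on sign(LFC) × (10^residual + 10^(mean fit)), which rewards unexpected movement. Verify new hits independently.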